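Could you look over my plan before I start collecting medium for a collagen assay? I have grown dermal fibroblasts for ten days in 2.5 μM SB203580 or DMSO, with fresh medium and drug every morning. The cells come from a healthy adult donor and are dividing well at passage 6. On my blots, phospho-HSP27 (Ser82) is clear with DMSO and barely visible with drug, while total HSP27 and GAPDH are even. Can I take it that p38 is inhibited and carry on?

Yes, you can carry on. p38 activates MK2, which phosphorylates HSP27, so a fall in phospho-HSP27 with steady total protein is the expected sign of inhibition.

This readout can mislead when other kinases keep Ser82 phosphorylated. In Rothmund–Thomson fibroblasts grown in SB203580, the band can persist although p38 is blocked, and inhibition has to be confirmed by loss of the upper, activated band on a total MK2 blot. Your cells come from a healthy donor and their signal falls as it should, so you have no need of that extra blot.

I would proceed as follows.

1. Keep the drug at 2.5 μM and refresh it daily, with matched DMSO in the controls.
2. Collect medium for the collagen assay while the cells are still young and cycling, because senescence can change p38 activation.
3. Lyse the paired cultures at collection and run them on the same gel.
4. Divide phospho-HSP27 by total HSP27 in each lane, and report the treated value relative to vehicle as your evidence of inhibition.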